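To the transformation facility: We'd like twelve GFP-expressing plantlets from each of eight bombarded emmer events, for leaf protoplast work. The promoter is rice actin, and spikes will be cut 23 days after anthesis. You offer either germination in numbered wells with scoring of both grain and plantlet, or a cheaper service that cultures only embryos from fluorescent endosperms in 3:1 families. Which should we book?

Reply: The cheaper service never examines the tissue you will use. It relies on a gene being active wherever it is inherited, which even a constitutive promoter cannot ensure. We would be certifying your leaves from endosperm, and you might spend a protoplast preparation on a dark plant.

With this material, fluorescent seedlings run about 10% below fluorescent endosperms, and the odd event has none. The mechanism is unconfirmed, and restricting the order to 3:1 families doesn't remove the problem.

Book the numbered wells. We'll culture embryos from bright and dark grains, score them after a few days, and report for each event what share of positive endosperms give positive plantlets. Send all eight events so that you can afford to drop one, and we'll pick your plantlets by their leaf fluorescence.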